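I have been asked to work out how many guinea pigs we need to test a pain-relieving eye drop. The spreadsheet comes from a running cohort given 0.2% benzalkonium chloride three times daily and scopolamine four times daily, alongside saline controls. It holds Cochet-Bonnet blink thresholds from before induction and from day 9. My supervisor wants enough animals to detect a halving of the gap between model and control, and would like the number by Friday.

My calculation needs the gap that exists when the eyes are hypersensitive, and day 9 cannot supply it. Around day 10, these corneas are injured, sometimes ulcerated, and nearly numb. By day 21 they become hypersensitive, although dosing never stops. I could be powering for a difference with the wrong sign.

So I will ask to continue both agents, under veterinary monitoring with humane endpoints, and measure again on day 21. Before using those readings, I need edema and ulcers largely resolved, staining and low tear production still present, and blinks at longer filaments than in controls.

For 80% power at a two-sided 5% level, animals per group are roughly 16 × (SD/difference)². The difference will be half the day 21 gap, and the SD will come from each animal's two-eye average.

I will budget for induction throughout treatment on days 22–35, plus a concurrent vehicle group, because sensitivity tends to keep rising. This timing rests on limited evidence from one laboratory, so our own examinations must confirm it. The number will have to wait.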